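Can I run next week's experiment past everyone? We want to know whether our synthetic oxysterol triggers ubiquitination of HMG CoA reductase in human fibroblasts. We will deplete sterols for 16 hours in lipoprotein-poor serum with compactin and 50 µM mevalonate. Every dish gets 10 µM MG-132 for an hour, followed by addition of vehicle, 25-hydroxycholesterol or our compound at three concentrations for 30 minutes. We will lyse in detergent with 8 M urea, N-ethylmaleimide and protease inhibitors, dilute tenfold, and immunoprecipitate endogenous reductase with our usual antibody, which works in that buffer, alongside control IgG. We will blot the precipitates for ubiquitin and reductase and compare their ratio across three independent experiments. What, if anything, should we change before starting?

Sixteen hours in lipoprotein-poor serum with compactin should leave your fibroblasts with abundant reductase and little sterol-driven turnover, which is the starting point you want. Thirty minutes is a sensible challenge, since sterol-induced binding to Insig and the ubiquitination that follows are rapid.

The detail I paused over is the 50 µM mevalonate, because experiments on reductase degradation often supply far more. That extra mevalonate provides nonsterol isoprenoids, which mainly speed extraction and destruction of the protein after it has been tagged. You are measuring the tagging itself, so the low concentration should be sufficient.

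MG-132 could in principle run down free ubiquitin or raise the background, but ninety minutes in total is a modest exposure, and every dish receives it. It also preserves the very species you want to see. If the cells were unable to respond, the 25-hydroxycholesterol dishes would reveal that, so you would not wrongly dismiss your compound.

A ubiquitin smear might also come from proteins bound to reductase. Lysis in 8 M urea should strip those away, while N-ethylmaleimide protects the chains from deubiquitinases. Your antibody works in the diluted buffer, and control IgG covers nonspecific capture. Dividing by recovered reductase handles uneven precipitation, although heavy modification can deplete the main band, making the ratio a comparative measure rather than the fraction of molecules modified. That is enough for your question. A positive result would not establish that the compound binds anything directly, but you are only asking whether it triggers ubiquitination.

I would go ahead next week without changing the design. When you quantify, use unsaturated exposures and the same region above the reductase band in every lane. I am confident that a reproducible increase over vehicle would mean what you intend, and that a flat result beside a working positive control would be good evidence against activity at those concentrations within that half hour.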